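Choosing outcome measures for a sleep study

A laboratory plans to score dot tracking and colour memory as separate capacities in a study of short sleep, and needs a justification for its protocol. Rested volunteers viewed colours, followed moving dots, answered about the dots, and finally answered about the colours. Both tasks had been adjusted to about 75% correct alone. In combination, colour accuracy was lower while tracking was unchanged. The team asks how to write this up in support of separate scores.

The tracking episode sits entirely inside the colour retention interval. That arrangement can load the cost onto memory and leave tracking looking untouched, even though tracking was calibrated and answered first. The dot response may also have disrupted the colours. These data cannot establish separate capacities.

**Fix:** Rerun before finalising the sleep protocol.

1. Display colours and target rings simultaneously for about 1.2 seconds.
2. Remove the rings, whiten the discs and move the dots for several seconds.
3. Present the dot probe and colour probe simultaneously.
4. Only then request one answer, selected at random.

Use the same displays for single-task baselines, and gather roughly 250 responses per task and condition from each volunteer. For each task, calculate ln[p/(1−p)] alone minus the same quantity in combination, where p is proportion correct.

**Check:** Baselines should remain below ceiling. Since evidence for this remedy is limited, confirm the direction person by person. If both tasks suffer, do not describe the scores as independent capacities, though the shared stage remains unknown.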